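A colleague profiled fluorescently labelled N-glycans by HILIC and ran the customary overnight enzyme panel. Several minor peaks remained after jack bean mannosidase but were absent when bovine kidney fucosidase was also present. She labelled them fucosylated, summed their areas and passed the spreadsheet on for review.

Reading disappearance as proof of fucose assumes that the fucosidase cuts nothing else. Kidney preparations can include up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to remove protective GlcNAc from minor glycans and let mannosidase degrade them. Her total may therefore include glycans with no fucose. She should digest another aliquot with glucosaminidase alone, where a shift reveals terminal GlcNAc, and check each composition by mass spectrometry (fucose adds 146.06 Da, GlcNAc 203.08 Da). Only peaks with confirmed fucose belong in the sum.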